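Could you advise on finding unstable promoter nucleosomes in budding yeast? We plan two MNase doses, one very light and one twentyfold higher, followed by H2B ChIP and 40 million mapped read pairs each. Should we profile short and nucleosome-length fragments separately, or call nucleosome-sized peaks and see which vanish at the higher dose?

Separately, for a reason other than the usual concern about depth, since 40 million pairs is ample for yeast.

Your second option screens the data by what a typical positive looks like. Atypical positives then disappear before anyone examines them. In brain scans recorded alongside EEG, software discards cortex that the equipment has darkened, and the untested region looks inactive.

Your filter would do that to fragile nucleosomes. Even light digestion cuts them below full length, so you would have no peak to watch vanish, and occupied promoters would look empty.

Split each library into fragments under 140 bp and those of 140–200 bp. Scale each class to its own total, since intact particles swamp short fragments in a combined profile. Call candidates from the light digest's short class, excluding breakdown products of ordinary nucleosomes, and accept those whose signal falls strongly at the higher dose.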